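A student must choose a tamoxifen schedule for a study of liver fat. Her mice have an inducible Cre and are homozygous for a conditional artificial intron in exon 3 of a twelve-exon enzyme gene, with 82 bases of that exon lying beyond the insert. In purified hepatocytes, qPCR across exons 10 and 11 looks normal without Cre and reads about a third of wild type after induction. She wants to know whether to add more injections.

**1. Does the remaining signal justify more tamoxifen?**

It does not by itself. The insert's splice donor survives recombination and can join exon 4 directly, removing the last 82 bases of exon 3. At an affected locus, essentially every remaining transcript may lack them, yet still contain exons 10 and 11.

**2. Which measurement should guide the schedule?**

She should run qPCR across the junction of those 82 bases with exon 4, converting both assays to percent of wild type with 100 × 2^(−ΔΔCt). If that junction is undetectable, the distant signal gives no reason for extra injections. Her site was well chosen, because losing 82 bases shifts the frame, though she should confirm an early stop and protein loss. If the junction persists, sequencing RT-PCR products spanning the insertion will distinguish intact message from message retaining the stop-bearing remnant.

**3. Can Cre-negative mice be her only baseline for liver fat?**

No, she needs wild types too, because some transcripts may skip before recombination. Findings differ among alleles, and nobody knows how common skipping is, so she should compare both assays in her Cre-negative animals.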